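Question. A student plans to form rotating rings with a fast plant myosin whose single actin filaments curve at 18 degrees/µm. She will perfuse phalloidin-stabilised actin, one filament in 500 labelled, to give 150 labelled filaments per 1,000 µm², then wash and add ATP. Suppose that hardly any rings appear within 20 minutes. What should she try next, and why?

Model answer. Her density is 150 ÷ 1,000 × 500, or 75 filaments/µm², a heavy input chosen without comparison. A poor yield there need not signal a shortage, since processes driven past their optimum divert material into other states. Bacteria strongly induced to make the fluorescent protein smURFP, for instance, leave most of it without pigment, probably because pigment production lags.

Here the unwanted state is streaming along the perfusion axis, which crowding apparently stabilises. Adding actin to encourage collisions would take her further from success, and waiting would bring only scattered rings after half an hour or more.

She should cut the density fivefold. Rings form best around 15 filaments/µm², where collective motion is just setting in, and decline well before the surface saturates. She should try about 2.4 µM actin, bound without ATP and washed, adjusting to 30 labelled filaments in the same area. She should then add ATP, film for 15–20 minutes, and count the stationary, rotating rings present after minute ten.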